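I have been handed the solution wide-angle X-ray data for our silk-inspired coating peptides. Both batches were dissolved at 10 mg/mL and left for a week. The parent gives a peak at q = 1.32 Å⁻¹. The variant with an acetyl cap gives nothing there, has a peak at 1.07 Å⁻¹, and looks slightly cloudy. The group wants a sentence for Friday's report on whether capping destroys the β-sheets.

Using d = 2π/q, I get 4.8 Å for the parent and 5.9 Å for the variant. My first impulse is to write that the sheets are gone, but that does not follow. Reflections depend on the whole lattice, so obliquely packed strands could stay 4.8 Å apart without giving that peak. The 5.9 Å spacing might be the distance between stacked sheets, even though I usually expect 8–12 Å.

What I need most is an amide I infrared spectrum. I will remove trifluoroacetate and measure in D₂O, matching concentration, acidity, counterion and age to the scattering sample. A strong, narrow band near 1620 cm⁻¹ would support sheets, even beside a disordered component near 1650 cm⁻¹. Then I will look for fibrils by cryo-electron microscopy and small-angle scattering.

If both checks are positive, I will report differently packed β-sheets. Stacking stays tentative, since it rests on analogy and needs diffraction from aligned samples. For Friday, I can write: "Capping changes the packing. The new peak may reflect sheet stacking, and β-sheets are not excluded."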